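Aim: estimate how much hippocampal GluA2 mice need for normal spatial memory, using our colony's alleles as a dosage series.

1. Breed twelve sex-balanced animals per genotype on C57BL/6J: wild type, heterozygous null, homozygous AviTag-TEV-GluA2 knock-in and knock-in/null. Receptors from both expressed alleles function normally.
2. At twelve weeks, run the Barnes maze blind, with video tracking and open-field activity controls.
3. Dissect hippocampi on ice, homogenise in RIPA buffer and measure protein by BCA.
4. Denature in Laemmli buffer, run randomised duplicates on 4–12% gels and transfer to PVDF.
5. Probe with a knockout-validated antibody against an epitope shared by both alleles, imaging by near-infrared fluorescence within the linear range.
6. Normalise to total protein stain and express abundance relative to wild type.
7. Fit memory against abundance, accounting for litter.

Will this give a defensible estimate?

For this fit to mean anything, band intensity has to represent the GluA2 that was in the living hippocampus, equally well for both alleles. The shared epitope and knockout validation largely settle antibody recognition, while linear imaging and total protein staining handle loading. The tag adds only a few kilodaltons, so I doubt it changes transfer much. Altered channel behaviour is excluded by the stated normal function, and the open field helps identify motor problems.

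Normal function does not tell me how much protein the knock-in makes, however. If it expresses normally, the four genotypes collapse into roughly two doses. If its band is weak, I need to know whether the protein was missing in the mouse or disappeared after dissection.

That draws me to the time spent in RIPA. Homogenisation releases proteases, no inhibitors are listed, and this buffer leaves many enzymes active. The tagged receptor carries an extra, probably exposed and flexible sequence. Mice have no TEV protease, but their own proteases could attack there. Simply clipping off the tag should leave a nearly full-length band, whereas further degradation would selectively remove knock-in signal. RIPA can also leave some postsynaptic receptor undissolved, to be lost if the lysate is cleared.

Either loss could escape total protein normalisation, and duplicate lanes would agree. An allele-specific loss would be especially misleading, because it would create a convincing dosage series in which mice apparently remember normally with very little GluA2. The requirement would then be underestimated.

I would proceed with two precautions. First, homogenise directly in warm SDS buffer with protease inhibitors, keeping the whole lysate. Second, before breeding the full cohort, check in a few animals per genotype that these blots give distinct abundance levels that agree with shared-epitope staining in fixed sections. I am unsure whether selective loss actually occurs, but fairly confident that the estimate risks being misleading until it is excluded.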